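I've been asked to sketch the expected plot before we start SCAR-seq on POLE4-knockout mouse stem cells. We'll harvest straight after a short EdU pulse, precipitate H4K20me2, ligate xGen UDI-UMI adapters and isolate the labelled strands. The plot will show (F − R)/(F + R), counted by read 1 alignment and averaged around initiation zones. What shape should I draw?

The obvious worry is new histones acquiring H4K20me2, but immediate harvesting leaves too little time for that.

The subtler matter is that I know the biology in terms of molecules, while the axis is defined in terms of reads. Any reversal between the two turns a correct prediction into an apparent contradiction.

POLE4 loss moderately favours the lagging strand, so I'd naturally draw positive on the left and negative on the right. But these adapters reportedly deliver the nascent strand's complement, though the mechanism is unexplained. On our planned axis I should expect negative on the left and positive on the right, which we'd misread as leading bias.

I'll ask that we plot (R − F)/(R + F), assuming that the pipeline makes no swap of its own, and draw a moderate curve, positive on the left and negative on the right, for that score. Because this knockout's bias is established, it can also test the reported inversion. If the corrected curve mirrors my sketch, I'll treat our sign as inverted and trace the strand handling.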